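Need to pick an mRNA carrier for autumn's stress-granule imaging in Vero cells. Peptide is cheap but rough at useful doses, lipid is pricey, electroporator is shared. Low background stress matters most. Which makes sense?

I'd choose the lipid. Peptide toxicity and electroporation can both stress cells, and small imaging wells keep the cost down.

Start with an mRNA reagent such as MessengerMAX and 50 to 200 ng per well of an eight-well chamber, keeping the lowest useful dose. Change the medium after four hours and image at 16 to 24 hours. Use N1-methylpseudouridine mRNA depleted of double-stranded RNA, because Vero cells lack type I interferon but can still form granules through PKR.

First compare untreated, lipid-only and control mRNA wells by G3BP1 staining, with 0.5 mM arsenite for 30 to 60 minutes as the positive control. If lipid alone raises the background, try electroporation with overnight recovery. If cost forces you to use an amphipathic peptide, storing the assembled particles for a month at 4 °C may reduce membrane damage, but check granules and expression against fresh particles in your cells.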